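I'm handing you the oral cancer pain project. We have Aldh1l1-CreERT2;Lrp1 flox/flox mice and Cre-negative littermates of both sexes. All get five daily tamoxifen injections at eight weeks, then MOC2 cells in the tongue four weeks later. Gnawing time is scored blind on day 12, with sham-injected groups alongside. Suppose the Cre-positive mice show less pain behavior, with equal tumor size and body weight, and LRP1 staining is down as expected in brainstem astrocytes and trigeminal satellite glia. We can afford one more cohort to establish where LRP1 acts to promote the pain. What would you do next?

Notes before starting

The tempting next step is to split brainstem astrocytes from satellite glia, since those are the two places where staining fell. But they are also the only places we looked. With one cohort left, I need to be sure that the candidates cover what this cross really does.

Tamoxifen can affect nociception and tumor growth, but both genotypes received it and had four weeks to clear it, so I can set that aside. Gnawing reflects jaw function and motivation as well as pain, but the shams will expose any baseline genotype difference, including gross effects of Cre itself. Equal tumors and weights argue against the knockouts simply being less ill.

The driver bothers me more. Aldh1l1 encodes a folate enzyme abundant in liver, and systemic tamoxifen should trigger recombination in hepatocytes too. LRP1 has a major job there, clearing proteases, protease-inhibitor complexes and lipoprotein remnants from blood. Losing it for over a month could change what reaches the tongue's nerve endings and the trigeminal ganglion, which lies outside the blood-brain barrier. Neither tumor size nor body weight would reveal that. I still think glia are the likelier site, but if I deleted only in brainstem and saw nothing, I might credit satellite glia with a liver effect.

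The same mistake could hide a site much closer to the tumor. Do the Schwann cells in the tongue still have LRP1? Nothing we've stained answers that, and reasoning won't either. The limited experimental data on tongue show Aldh1l1 in Schwann cells and less of a floxed protein in its nerves with this driver, though the extent is uncertain. I have to treat those cells as probably recombined.

My next step is LRP1 and S100 staining in existing tongues from both genotypes. If the glial signal falls, I'll spend the cohort comparing tongue-restricted Schwann cell deletion with the original knockout and matched controls, confirming that ganglion, brainstem and liver are spared in the local arm. Relief there would identify a site that a brainstem-versus-ganglion experiment would miss.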